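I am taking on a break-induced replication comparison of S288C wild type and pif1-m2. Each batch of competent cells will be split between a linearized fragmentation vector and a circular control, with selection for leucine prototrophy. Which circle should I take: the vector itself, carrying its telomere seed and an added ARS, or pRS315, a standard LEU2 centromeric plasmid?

Batch differences in competence are the obvious worry, but splitting each batch covers those. What matters more is whether the variable under test can reach my reference, since a sinking divisor makes a poor result look healthy. In a virus-free influenza reporter assay, extra polymerase can raise a normalized score while real output falls, because the reference falls further.

Here the mutation depletes nuclear Pif1, which acts on telomeric DNA, and the first circle carries some. Losing control colonies could conceal the mutant's repair defect.

In fact, such a circle can give no pif1-m2 transformants, repair or no repair, probably because of the seed. I can't count on heavier plating to help. I will take pRS315, use 100 ng of each DNA, and correct for the fraction plated. I will normalize wild type to pRS315 as well, since switching plasmids changes the efficiencies.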